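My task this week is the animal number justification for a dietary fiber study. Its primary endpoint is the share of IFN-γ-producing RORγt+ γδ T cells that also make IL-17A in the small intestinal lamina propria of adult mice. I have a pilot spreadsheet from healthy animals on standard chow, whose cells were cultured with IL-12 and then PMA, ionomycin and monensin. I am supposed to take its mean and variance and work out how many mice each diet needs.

Before calculating anything, I need to ask whether the pilot measured the endpoint well. IL-12 is the textbook IFN-γ inducer, but in this population it elicits fewer IL-17A/IFN-γ double producers than IL-23 does, while single producers come out about the same. The spreadsheet therefore probably understates both total capacity and the share we care about. Dropping the priming would be worse, leaving almost no IFN-γ+ events to divide up.

IL-23 makes biological sense, as these cells seem to add Tbet without giving up their type 3 receptors. Still, the size of its advantage is poorly established, so I cannot apply a correction factor. I will request a fresh pilot with paired wells.

Each mouse's cells will be split four ways in complete medium at 37°C. The main well gets mouse IL-23 at a final 40 ng/mL, and the comparison well gets IL-12 at 20 ng/mL. Both sit for 3 hours free of transport inhibitor. We then bring them to 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop (monensin) and continue for 3.5 hours. The other two wells stay unprimed, with one receiving that same cocktail and one receiving just monensin. We finish with a cold PBS wash, viability and surface labeling, and intracellular staining for IFN-γ, IL-17A and RORγt.

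I will express double producers (D) and IFN-γ single producers (S) as percentages of live RORγt+ γδ T cells, subtracting the matching monensin-only value from each. Total capacity is D + S, and our endpoint is 100 × D / (D + S). If an animal shows IL-17A but no IFN-γ, I will have IL-23 activity and Tbet expression checked before accepting the result.

The mean and between-mouse variance from the IL-23 wells will go into the power calculation. The application will list both subsets and define the endpoint as a response induced by IL-23 followed by PMA/ionomycin.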